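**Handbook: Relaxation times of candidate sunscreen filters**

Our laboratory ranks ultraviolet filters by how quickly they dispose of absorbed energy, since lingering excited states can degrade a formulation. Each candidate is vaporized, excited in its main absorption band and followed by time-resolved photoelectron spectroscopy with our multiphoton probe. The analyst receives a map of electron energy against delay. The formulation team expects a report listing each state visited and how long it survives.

Complete these steps before describing any candidate as fast. Loss of photoelectron signal can mean that the molecule has entered a state we cannot ionize, which would make a poor filter look good.

1. **Calculate the main orbital configuration of every candidate state.** Treat triplets separately and highlight those with no low-lying singlet analogue. Detecting the singlets does not vouch for them.

2. **Pair each state with its own cation state.** Take away the excited electron and keep the hole, as ionization usually does. Deep holes lead to high cation states, so the first ionization energy is an unsafe guide.

3. **Check the energy balance.** Use electron kinetic energy ≈ total probe energy − [E(paired cation) − E(excited state)], with both states at the excited state's geometry. This is the decisive check, because a negative or marginal value means a slow step could drop out of an excellent fit.

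4. **Send doubtful candidates for extreme-ultraviolet probing.** Include high binding energies, where the missing band would lie. Extra delay points cannot open a closed channel.

5. **Run broadband transient absorption while waiting.** It needs no ionization. Keep the pump wavelength and use an alkane to approximate early gas-phase behavior. Set magic-angle polarization, subtract the solvent response and correct the chirp to remove artifacts. Cover the few-picosecond range densely on both instruments.

6. **Fit each spectral region with sequential kinetics convolved with the instrument response.** Paired decay and growth support population transfer. Calculated excited-state absorptions help identify the product.

7. **Reconcile the time constants.** An intermediate that accumulates cannot be dismissed as too fleeting to detect. Vibrational cooling can imitate one, so try another solvent and seek gas-phase support.

8. **State the limits.** Give the medium for every lifetime, since gas and solution values can differ tenfold or more. Call a deep-hole explanation provisional until tested directly. Where every paired cation is easily reached, consider rapid decay or overlapping bands.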